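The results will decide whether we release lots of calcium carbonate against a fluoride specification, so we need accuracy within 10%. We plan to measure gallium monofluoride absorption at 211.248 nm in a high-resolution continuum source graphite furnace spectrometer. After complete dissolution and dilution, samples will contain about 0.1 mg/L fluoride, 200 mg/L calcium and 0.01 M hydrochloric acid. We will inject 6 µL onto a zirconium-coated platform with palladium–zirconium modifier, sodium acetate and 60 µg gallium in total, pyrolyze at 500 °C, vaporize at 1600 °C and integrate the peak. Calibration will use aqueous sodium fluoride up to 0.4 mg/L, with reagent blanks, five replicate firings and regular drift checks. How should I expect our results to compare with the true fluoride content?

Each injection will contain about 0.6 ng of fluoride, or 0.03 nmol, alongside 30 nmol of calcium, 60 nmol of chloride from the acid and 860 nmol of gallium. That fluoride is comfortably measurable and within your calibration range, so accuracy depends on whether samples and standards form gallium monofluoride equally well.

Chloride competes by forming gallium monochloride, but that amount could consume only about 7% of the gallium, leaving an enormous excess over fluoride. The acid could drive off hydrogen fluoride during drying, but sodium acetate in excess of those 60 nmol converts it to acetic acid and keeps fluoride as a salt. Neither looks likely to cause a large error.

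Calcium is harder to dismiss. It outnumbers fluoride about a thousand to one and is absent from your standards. Could it compete for fluorine at 1600 °C? Calcium monofluoride has a bond nearly as strong as that of gallium monofluoride, so calcium reaching the vapour could take a share. Integrating the peak would not restore that share, and none of your checks tests recovery in this matrix.

Whether the loss matters against a thirtyfold excess of gallium cannot be calculated from these details. What has been measured suggests that calcium at this level costs around a fifth of the signal at 1600 °C, yet is essentially harmless near 1300 °C, where gallium monofluoride already forms well. Competition in the vapour is the likely explanation, though it is unproven.

You should expect precise but low results, probably outside your 10% allowance, so failing lots could pass. Lower the vaporization temperature to about 1300 °C and verify recovery of a 0.1 mg/L fluoride spike in a dissolved sample. I trust the sign of the bias more than its size, for which the evidence is limited.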